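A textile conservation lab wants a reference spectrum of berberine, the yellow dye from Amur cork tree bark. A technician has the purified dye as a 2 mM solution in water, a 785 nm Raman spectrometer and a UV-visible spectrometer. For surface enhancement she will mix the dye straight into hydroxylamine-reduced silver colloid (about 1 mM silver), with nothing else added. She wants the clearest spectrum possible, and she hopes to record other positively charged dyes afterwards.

**1. How should she prepare the sample?**

She should dilute the dye to 20 µM, add 50 µL to 950 µL of colloid and measure immediately. This gives 1 µM, near the sharp signal maximum. Adding the undiluted solution would give 100 µM and a spectrum several times weaker. At 0.1 µM she should expect nothing.

**2. Why would more dye give less signal?**

The dye itself aggregates the silver, so its dose decides which clusters form. That matters more than how many molecules are present. Excess dye may reverse the particles' charge and restabilise them, although this is unconfirmed. A monolayer calculation is too uncertain to locate the maximum.

**3. How should she handle the other dyes?**

Their optima may differ, so she should scan 0.1, 1, 10 and 100 µM in fresh colloid, compare one resolved band's area at equal mixture age, and refine around the best point. She should also seek the strongest aggregate extinction band, near 700 nm for berberine. A colour change is insufficient, because overdosed mixtures aggregate too.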